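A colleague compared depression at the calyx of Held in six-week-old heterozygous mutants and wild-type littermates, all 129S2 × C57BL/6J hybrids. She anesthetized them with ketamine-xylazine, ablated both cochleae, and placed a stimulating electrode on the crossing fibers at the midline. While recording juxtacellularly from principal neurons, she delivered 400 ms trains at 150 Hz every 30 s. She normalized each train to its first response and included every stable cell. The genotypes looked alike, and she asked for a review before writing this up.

A hasty verdict would wrongly blame the similarity on the hybrid background and send her off to breed new mice. That objection applies when the ears are intact. Hybrid calyces then fire rapidly in silence and are probably depressed before stimulation, which can conceal a genotype effect. Such experiments call for young C57BL/6J adults and particular attention to cells below 20 Hz.

She, however, ablated both cochleae. Spontaneous activity in this pathway is driven by the inner ear, so her synapses rest between trains whatever their background. The first response is a valid reference, and there is no reason to switch strains or divide cells by resting rate. She should finish the ordinary analysis.

1. Apply the same stability criteria to both genotypes. Confirm from the prespike that each shock activated the calyx, so that failed stimulation is not counted as weak transmission.
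2. Exclude the stimulus artifact and measure each extracellular EPSP's maximum rate of rise. Its peak is unreliable because it blends into the postsynaptic spike.
3. Check that first responses remain steady from train to train, as they should with pauses of 30 s.
4. Average the repeated trains for each cell. Calculate the remaining strength as the mean slope in the final 50 ms divided by the slope of the first response.
5. Compare genotypes using all accepted cells, in a model with mouse as a random effect, since neurons from one animal are not independent.
6. Report the difference with its confidence interval, along with the time courses and the numbers of cells and animals.

If that interval excludes differences large enough to matter, she can conclude that the mutation has little effect on depression from rest at this frequency. If it is wide, she should say that the estimate is imprecise. Her design and her decision to analyze the cells together are both appropriate.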